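**GFP does not prove that a larval brain MARCM clone is mutant**

In Drosophila MARCM experiments, a GFP-positive lineage is normally taken to have lost tub-GAL80 by recombination and become homozygous mutant. In the larval central brain, however, GFP-positive neuroblast lineages commonly appear even without FLP. Most arise because GAL80 stops being expressed while the transgene remains intact. Nearly all of these neuroblasts stay labeled through successive divisions and produce labeled daughters, so they look like real clones. An inherited chromatin state is a possible explanation, but the mechanism is unknown.

With heat-shock-FLP, FRT82B sas4 and a standard FRT82B tub-GAL80 stock, expect one or two clones per lobe without heat shock. About 48 h after a 1 h shock at 37°C, roughly a fifth of labeled brain clones still have centrosomes, which sas4 mutant cells should lack. These are likely heterozygous lineages that switched off GAL80, but that isn't established, and some could be true mutants retaining Sas4 protein or an old centriole.

Spontaneous clones occur with tub-GAL80 insertions on X, Y, II and III, although some stocks give few. Their frequency can rise in brat tumors and fall on protein-poor food, while temperature effects depend on the line. Background is lower in the optic lobe, undetected in gonads and, except with an insertion at 82A1, rare in wing discs. Scoring by GFP otherwise remains reasonable in wing discs and gonads, but clean results there cannot validate brain clones. Don't assume that adult brains or other GAL80 promoters are safe.

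To lower background, use one GAL4 copy and two tub-GAL80 copies. In reporter lines, a second GAL4 raises background, whereas a second GAL80 abolishes it in some lines and reduces it in others, sometimes leaving several clones per brain. Start with the same dosage in MARCM, placing both GAL80 copies distal to the FRT on the same arm.

Measure your own background by counting central brain neuroblast clones in about 20 lobes each from unshocked and shocked siblings, matched for age, food and rearing temperature. If unshocked clones are common, also count them in shocked larvae lacking FLP. Don't simply subtract the unshocked count, since leaky FLP can make real recombinants.

Staining for the gene product works to flag suspect clones. Where leftover protein could mislead, first try a GAL4-independent marker distal to the FRT on the GAL80 arm, which true clones lose. Before interpreting a normal-looking central brain clone as evidence of incomplete penetrance, redundancy or a dispensable gene, verify its genotype independently of GAL4.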